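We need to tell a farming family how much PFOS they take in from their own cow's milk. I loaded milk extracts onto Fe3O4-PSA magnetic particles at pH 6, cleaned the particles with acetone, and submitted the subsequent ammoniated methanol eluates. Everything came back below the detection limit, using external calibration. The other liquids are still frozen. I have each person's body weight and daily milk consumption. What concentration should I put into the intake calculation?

The customary choice is half the detection limit, or the full limit as an upper bound. Neither is defensible yet, because you probably measured the wrong liquid. Unlike weak anion-exchange cartridges, these particles give up long-chain PFAS to plain acetone within about 30 seconds. The basic eluate probably held only a residue, so the true intake could exceed your supposed upper bound.

Send the frozen acetone for analysis in polypropylene vials, avoiding PTFE liners and other fluoropolymers. Warn the laboratory that it may contain fat.

Your exact sequence has not been validated, so also take blanks, spiked milk and unspiked milk through it. Add labelled standards to each fraction after elution, and calculate its percentage recovery as 100 × (found − unspiked) / added, allowing for the aliquot. If acetone recovery is poor or erratic, extract fresh milk, freezing out the fat before loading.

Once you have a recovery-corrected milk concentration, daily intake in ng/kg is concentration in ng/g × grams consumed per day / body weight in kg. Until then, give the family no reassurance from these non-detects.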